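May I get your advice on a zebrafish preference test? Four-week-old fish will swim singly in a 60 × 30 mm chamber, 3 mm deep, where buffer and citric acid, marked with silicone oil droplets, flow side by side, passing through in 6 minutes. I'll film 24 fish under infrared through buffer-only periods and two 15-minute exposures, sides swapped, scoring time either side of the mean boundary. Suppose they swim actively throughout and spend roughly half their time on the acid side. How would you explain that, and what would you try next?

An even split could mean indifference, but only if the two sides stay chemically different with a fish present. The chamber holds 60 × 30 × 3 mm, or 5.4 mL. Replacing that in six minutes takes 15 µL/s, and the water advances at just 0.17 mm/s. Diffusion blurs the boundary by only roughly a millimetre or two during transit, so an empty chamber would show convincing streams.

Now I add the fish. At four weeks it is roughly 7 to 10 mm long, fills much of the depth, and swims at perhaps 10 to 20 mm/s, around a hundred times the flow speed. If each crossing drags roughly 50 to 100 µL in its wake and it crosses every five to ten seconds, it exchanges about 5 to 20 µL/s. Each stream supplies only 7.5 µL/s. Stirring therefore rivals or exceeds renewal, with dozens of crossings before the water is replaced. I would expect acid to spread into both halves in diluted patches. A mean boundary can still be drawn, but it won't tell me what the fish was experiencing, and swapping sides doesn't fix that.

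The slow exchange also consumes at least six minutes of each 15-minute exposure in establishing the stream, further diluting any preference scored over the whole period.

My likeliest explanation is that the fish mix the streams, so the 50% result cannot establish indifference to citric acid. I would first inspect the droplets in the footage, comparing occupied and empty chambers. Then I would raise the flow to roughly 60 to 100 µL/s, giving transit in about 55 to 90 seconds at a still gentle 1 mm/s or so, and confirm that separation survives swimming. I would score against the frame-by-frame boundary, excluding filling and mixed periods. Only if the split remained even would I check the delivered pH and increase the acid.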